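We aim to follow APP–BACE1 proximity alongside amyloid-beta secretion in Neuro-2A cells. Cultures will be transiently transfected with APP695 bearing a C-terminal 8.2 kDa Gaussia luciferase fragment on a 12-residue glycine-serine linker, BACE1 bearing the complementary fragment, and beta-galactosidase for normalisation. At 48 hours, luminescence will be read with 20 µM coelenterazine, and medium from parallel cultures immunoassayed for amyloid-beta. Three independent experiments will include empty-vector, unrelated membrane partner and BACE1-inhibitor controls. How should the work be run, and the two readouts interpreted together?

Let's start with what we detect. Light reports complemented luciferase at the moment of reading, while the immunoassay reports amyloid-beta accumulated after both beta- and gamma-secretase cleavage.

With no specific proximity, we would still see some light from coelenterazine oxidation and chance membrane collisions. Empty vector measures the first, and the unrelated partner measures the second, provided its expression and location resemble BACE1's. We expect the real pair to exceed both clearly.

Could cleavage hide the signal? Processing removes APP from the complex, but continuing synthesis should maintain it, and our inhibitor shows how much this matters. Endogenous processing also contributes amyloid-beta, which the control transfections let us gauge.

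We can therefore run this as planned, with matched DNA amounts and collection intervals. We wash into serum-free, phenol red-free medium, read at a fixed delay after adding fresh coelenterazine, and normalise each culture to its own beta-galactosidase. The inhibitor should be present throughout medium conditioning. Light above the unrelated partner, together with inhibitor-sensitive amyloid-beta, supports proximity accompanied by productive processing. With inhibitor, we expect amyloid-beta to fall while light may persist or rise, because proximity does not require catalysis.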